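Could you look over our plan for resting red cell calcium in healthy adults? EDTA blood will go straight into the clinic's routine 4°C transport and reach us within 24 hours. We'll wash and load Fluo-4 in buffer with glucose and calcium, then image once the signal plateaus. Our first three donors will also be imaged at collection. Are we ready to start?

Many would object that EDTA strips out calcium, but you restore it and wait for equilibration.

The overnight gap is what I looked at hardest, because living samples carry on consuming their reserves between collection and assay. Red cells shipped in EDTA or heparin can arrive with a falsely high calcium signal, probably from running down their glucose and ATP. Over a day or so, though, that requires warmth, and yours travel at 4°C. Chilled healthy blood holds its resting signal for about 72 hours in either anticoagulant, as it does in citrate-phosphate-dextrose-adenine, the first choice when designing a shipment from scratch.

Laboratories haven't all had the same results, so do compare the fresh and shipped readings already in your plan. You needn't add anything or change tubes. Go ahead with chilled EDTA as written.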